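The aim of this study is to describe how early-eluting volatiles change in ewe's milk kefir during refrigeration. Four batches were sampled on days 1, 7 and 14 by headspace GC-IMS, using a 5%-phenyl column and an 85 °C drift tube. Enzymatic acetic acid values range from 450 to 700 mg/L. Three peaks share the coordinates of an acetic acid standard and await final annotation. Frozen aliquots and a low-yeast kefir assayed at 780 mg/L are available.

Annotation will require more than matching coordinates, because ethyl acetate and diacetyl may reproduce the acid's pattern while the acid remains undetected at these concentrations. This overlap is not found consistently across laboratories, so we will check for it locally.

We will first map separate standards of acetic acid, ethyl acetate, diacetyl and ethanol. The deciding sample will be the low-yeast kefir, measured at matched pH. Since it holds more acid than any study sample, true acid peaks should appear in it.

If they do not, peaks matching our ethyl acetate or diacetyl standards will receive those names tentatively, with overlaps noted. Others will remain unassigned, and acid trends will come from the enzymatic values. GC-MS confirmation will include m/z 43 and 45.

If diacetyl overlaps the acid and the hardware permits, we will examine 50 ppm acid with 0.1 ppm diacetyl across drift tube temperatures of 60–140 °C. We will adopt the coolest setting that separates them, possibly around 120 °C, or otherwise use a polar column. Standards and an ethanol-rich kefir will verify the final conditions, with ethyl acetate checked separately.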